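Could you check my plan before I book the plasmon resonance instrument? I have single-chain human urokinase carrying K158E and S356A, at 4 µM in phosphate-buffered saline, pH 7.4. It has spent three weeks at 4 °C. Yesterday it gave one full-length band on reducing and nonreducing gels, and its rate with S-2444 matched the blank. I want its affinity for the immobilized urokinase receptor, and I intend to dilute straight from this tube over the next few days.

Go ahead and dilute from that tube.

Refrigerated urokinase causes trouble when it has a working catalytic site. A little two-chain enzyme can then activate more precursor, apparently even with glutamate at position 158. Such stocks call for storage in 10 mM benzamidine and size exclusion just before use. Your S356A substitution removes the catalytic serine, however. Even a cleaved molecule could not cut its neighbors, so an inhibitor and a daily column would only cost you protein.

Run an ordinary binding experiment:

1. Spin the stock to remove aggregates and measure its concentration at 280 nm.
2. Prepare a dilution series in running buffer, spanning roughly a tenth to ten times the expected dissociation constant.
3. Inject it over the receptor and a reference surface, including buffer blanks and one repeated concentration.
4. Subtract the reference and blanks, fit association and dissociation, and calculate KD = koff / kon if a one-to-one model fits.

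Keep your routine gel check. Should fragments ever appear in this construct, look for a foreign protease.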